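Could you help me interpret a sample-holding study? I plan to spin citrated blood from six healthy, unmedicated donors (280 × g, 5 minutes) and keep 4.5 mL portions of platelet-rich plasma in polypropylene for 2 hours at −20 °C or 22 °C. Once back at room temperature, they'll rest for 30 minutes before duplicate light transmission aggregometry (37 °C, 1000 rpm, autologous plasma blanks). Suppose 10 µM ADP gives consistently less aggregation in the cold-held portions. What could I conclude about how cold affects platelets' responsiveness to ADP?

The interpretation depends on what happens physically to 4.5 mL of plasma at −20 °C. Plasma freezes at about −0.5 °C. As a rough estimate, cooling this volume to that point removes 400 J, and freezing it removes another 1,400 J. A tube in freezer air loses roughly 0.3–0.5 W, so it should be largely or wholly frozen within two hours. Supercooling could delay ice formation, but cannot be relied upon for that long.

The cold portions will therefore differ from the controls by a freeze and thaw without cryoprotectant. Ice and concentrated solutes rupture many platelets and damage others, while leaked ADP can desensitise the survivors. Thirty minutes of rest will not repair broken membranes. This injury is large enough to explain the entire loss of aggregation. Chilling without ice, by contrast, generally preserves or even enhances ADP-induced aggregation.

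Lysis and clumping also mean that portions which began with equal platelet counts will no longer have them. Aggregometry tolerates modest count differences, but the loss of intact cells here is likely to be substantial. Autologous blanks do not cancel it, because they correct for the plasma's own optical properties, whereas only the thawed portions contain abundant damaged platelets and fragments that scatter light without aggregating normally. Matching counts afterwards would still leave injured cells being compared with healthy ones.

The supportable conclusion is that this freezer treatment impairs measured aggregation, most probably through freeze–thaw damage. It would not show that cold lowers the ADP responsiveness of intact platelets. To test that, portions should be held at 4 °C against 22 °C and rewarmed identically, with platelet counts before and after holding and a stirred control without ADP to detect spontaneous aggregation. Inspecting a −20 °C tube for ice and measuring supernatant lactate dehydrogenase would confirm the damage.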